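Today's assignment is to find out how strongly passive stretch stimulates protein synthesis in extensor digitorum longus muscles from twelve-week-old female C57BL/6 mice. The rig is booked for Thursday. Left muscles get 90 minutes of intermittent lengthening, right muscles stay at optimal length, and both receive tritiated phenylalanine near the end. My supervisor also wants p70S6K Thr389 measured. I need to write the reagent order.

The purchase that matters most is DMEM containing 25 mM glucose, enough for preincubation, stretching and labeling. Our shelf Krebs-Henseleit is tempting, but it can mask the whole synthesis increase, and adding glucose plus 1× MEM amino acids does not prevent that. Thr389 phosphorylation can still climb in that buffer, so I cannot treat a darker band as approval of my bath.

Since only one lab's work underlies this, Thursday becomes a pilot in DMEM. I will judge it by whether phenylalanine incorporation per milligram of protein is higher on the left.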